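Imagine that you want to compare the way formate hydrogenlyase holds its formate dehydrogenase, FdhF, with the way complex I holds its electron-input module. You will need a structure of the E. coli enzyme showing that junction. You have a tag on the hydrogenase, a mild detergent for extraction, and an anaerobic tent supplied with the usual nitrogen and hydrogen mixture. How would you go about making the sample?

A structure can show only the subunits that stay attached, and for this enzyme the atmosphere decides which do. Purify under hydrogen and essentially all the FdhF leaves, probably because reduction weakens its binding. Hydrogen uptake remains high, so that assay gives no warning. Purify in air and you keep enough FdhF to see the junction, though the [NiFe] site is impaired and activity falls some 20-fold. Use the tent for questions about the active site. For this comparison, work in air, confirm FdhF is present, and call your structure air-exposed.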